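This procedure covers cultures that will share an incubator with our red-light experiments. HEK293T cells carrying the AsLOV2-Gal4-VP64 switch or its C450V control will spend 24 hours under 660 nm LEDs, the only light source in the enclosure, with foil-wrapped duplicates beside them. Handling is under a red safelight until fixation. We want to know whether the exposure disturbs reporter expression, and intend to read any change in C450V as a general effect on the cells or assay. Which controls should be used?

Use C450V as planned, and compare each construct with its own wrapped duplicate.

Extra controls are needed when a supposedly locked mutant receives hours of activating light. Overnight blue light can change C450V's output roughly twentyfold in this kind of switch. Because outcomes are not consistent between labs, blue-light users should test Q513L and C450V in their own construct and keep only one that holds the parent's dark level. Here the lamps emit at 660 nm, where the AsLOV2 flavin does not absorb. Neither residual switching nor damage from excited flavin can arise from that exposure.

1. Seed and transfect exposed and wrapped plates together, including reporter-free wells. A shared preparation keeps differences in transfection from looking like effects of the lamp.
2. Place the plates side by side for the full 24 hours, leaving room for gas exchange under the foil. The wrapped plates then share the incubator's other conditions.
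3. Log the temperature at both plates. LEDs of any color can warm a culture and alter expression.
4. Fix the cells before bringing them into room light. This preserves the reporter level reached during the treatment.
5. Measure within the detector's linear range and subtract the reporter-free background. Saturation and autofluorescence both shrink apparent differences.
6. Divide exposed output by wrapped output separately for the parent and for C450V. The mutation can lower this switch's output even in darkness, so a gap between the two constructs says nothing about the lamp.
7. Read a reproducible change in C450V as an effect independent of AsLOV2 photoactivation, since the domain received no activating light.

If both ratios are near one, approve the shared incubator. If either shifts, improve the cooling or shielding and repeat the run with the same two constructs.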